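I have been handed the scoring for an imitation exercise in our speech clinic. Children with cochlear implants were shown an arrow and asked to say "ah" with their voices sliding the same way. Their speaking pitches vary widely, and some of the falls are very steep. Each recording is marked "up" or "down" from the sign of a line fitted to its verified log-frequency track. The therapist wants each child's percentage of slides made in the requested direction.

Up/down labels across such varied pitches make me pause. When a listener labels single glides, high sounds attract "up", and even a steep fall can be misnamed because it starts high. Had someone scored these by ear, I would check for that.

These labels come from fitted slopes, though. Moving a whole log-frequency track higher changes its intercept and leaves its slope alone, so height cannot sway the label. I will score them as requested, dividing matches to the arrow by attempts for each child and direction, and attach binomial confidence intervals.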